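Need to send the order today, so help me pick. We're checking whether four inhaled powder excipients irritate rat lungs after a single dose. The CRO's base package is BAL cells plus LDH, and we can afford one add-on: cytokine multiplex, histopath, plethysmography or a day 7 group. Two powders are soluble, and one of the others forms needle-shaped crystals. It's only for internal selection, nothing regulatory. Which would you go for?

I'd go for histopathology. BAL cells and LDH already cover acute inflammation and cell damage in the airspaces the fluid reaches, while sections show what lavage misses: airway epithelial injury, interstitial inflammation and where any crystals have lodged. That makes it useful for all four powders.

The others are better in narrower circumstances:

- The day 7 group is the runner-up. If you already know the needles are respirable and dissolve slowly in lung fluid, and your decision hinges on that powder, keep histopathology and test recovery in a follow-up. Day 7 shows whether inflammation resolves, although a week cannot establish long-term fibre safety.
- Plethysmography is worthwhile if your main concern is bronchoconstriction or sensory irritation during dosing.
- Cytokines can wait, since you can freeze the lavage supernatant and run them later.

On the order, I'd specify the following:

- Sample at about 24 hours, with five or six rats per group and a matched air or vehicle control.
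- Lavage the right lung and inflation-fix the unlavaged left, so you need no extra animals.
- Request blinded, graded H&E on lung, trachea and larynx, plus the nose if exposure is nose-only. The rat larynx is particularly sensitive to inhaled irritants.
- Report absolute differential counts and fluid recovery, and store spare supernatant at minus 80°C, running LDH fresh.
- Document delivered dose and aerodynamic size for each powder, so poor delivery isn't mistaken for good tolerability.

Ask the pathologist to view the sections under polarised light, which often reveals crystals. Processing can dissolve them, so have the CRO keep an air-dried, unstained cytospin as well.

Lavage can understate inflammation from long mineral fibres, possibly because congested tissue releases few cells. That may not apply to your needles, but rank them as mild only if BAL and sections agree.

If the needle powder is one of your finalists, run a dissolution test in simulated lung fluid, which is cheap and needs no animals. If it dissolves slowly, give it a follow-up with a 28-day recovery group before committing, even if it looks clean at 24 hours.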